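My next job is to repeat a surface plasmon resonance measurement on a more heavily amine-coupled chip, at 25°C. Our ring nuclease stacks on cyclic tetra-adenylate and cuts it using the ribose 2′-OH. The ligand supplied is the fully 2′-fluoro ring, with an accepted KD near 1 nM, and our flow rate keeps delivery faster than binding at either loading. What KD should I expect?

Mass transport is the standard worry with more protein, but the flow already covers that. What catches my eye is that I'm reading all signal decay as unbinding, when an enzyme might add to it. Two losses counted as one make that one look too fast. With native RNA, closely packed protomers probably assemble and cleave, making binding look tens of times weaker, and I'd have to thin the surface until KD plateaued.

That second loss needs the attacking hydroxyl, though, and my ligand has fluorine at every such position. Stacks may form, but they can't cut it, and stacking itself probably won't tighten binding noticeably, though that expectation rests on just one nuclease. I expect about 1 nM again, and I'll run the chip and the usual 1:1 fit as planned.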